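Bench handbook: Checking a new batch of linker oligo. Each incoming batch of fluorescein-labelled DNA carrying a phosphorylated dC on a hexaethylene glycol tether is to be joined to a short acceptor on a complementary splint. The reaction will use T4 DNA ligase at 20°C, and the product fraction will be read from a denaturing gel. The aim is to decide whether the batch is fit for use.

A faint product band could condemn a good batch when the splint is responsible.

1. Place two unpaired thymidines opposite the tether. Six adenines yield roughly 10 to 40 times less than six thymidines, probably because stacked adenines keep the ends apart.
2. Use 3.3 µM substrate, 4 µM ligase and at most 33 µM ATP, since 1 mM leaves adenylated intermediate.
3. Include a mismatched splint to reveal incorrect joining.
4. Incubate for six hours, then judge the batch against an expected yield of about 90%.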